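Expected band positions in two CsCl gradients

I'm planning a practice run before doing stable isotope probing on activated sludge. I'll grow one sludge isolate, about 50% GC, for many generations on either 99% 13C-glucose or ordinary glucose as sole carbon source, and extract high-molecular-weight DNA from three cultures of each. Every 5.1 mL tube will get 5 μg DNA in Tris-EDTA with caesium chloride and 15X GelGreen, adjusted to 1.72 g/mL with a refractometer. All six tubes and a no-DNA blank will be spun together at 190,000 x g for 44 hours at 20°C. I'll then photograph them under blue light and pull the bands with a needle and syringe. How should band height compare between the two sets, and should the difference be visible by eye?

DNA settles where its buoyant density matches the surrounding CsCl. At 50% GC, unlabelled DNA bands near 1.71 g/mL. Many generations on 99% 13C-glucose will replace nearly all its carbon, adding about 0.036 g/mL. Both forms fit within a gradient starting at 1.72 g/mL, and 44 hours at this speed should be enough for long DNA to band.

Bound GelGreen could shift the absolute densities somewhat. To erase the difference, however, it would have to bind the two DNAs very differently, and they have the same sequence, loading and dye concentration. It should move both alike. Using one isolate also removes the GC variation that broadens bands from whole sludge, and 5 μg of stained DNA in a narrow band is ample to see under blue light.

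Each culture's tube should therefore show one main band, and the blank none. The three 13C bands should sit consistently lower than the three unlabelled bands, by roughly several millimetres to a centimetre depending on the rotor, a difference visible by eye with the tubes side by side.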